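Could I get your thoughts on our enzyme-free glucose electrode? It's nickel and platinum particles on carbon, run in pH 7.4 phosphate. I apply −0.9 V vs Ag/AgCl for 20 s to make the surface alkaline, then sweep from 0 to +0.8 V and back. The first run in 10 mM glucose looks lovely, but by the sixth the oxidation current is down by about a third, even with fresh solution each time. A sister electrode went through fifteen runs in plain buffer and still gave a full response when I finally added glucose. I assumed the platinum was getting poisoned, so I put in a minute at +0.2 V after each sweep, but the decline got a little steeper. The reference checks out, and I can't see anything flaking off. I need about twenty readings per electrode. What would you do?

I'd change the hold from +0.2 V to −0.2 V. On this electrode, platinum mainly makes the hydroxide while NiOOH oxidizes the glucose, so the cleaning needs to suit the nickel. Your sister electrode shows that the pulse, sweep and phosphate do little harm by themselves, which points to a glucose product. The likely culprit, though unproven, is gluconate, an anion that binds oxidized nickel. A mildly negative potential should release it, whereas 0 to +0.2 V favors keeping it there, which would explain your steeper decline.

Straight after each sweep, hold at −0.2 V for 60 s in the same solution, unstirred, then replace the solution. Do this before the next −0.9 V pulse, which doesn't clean the surface and may react the adsorbed product further. Keep the timing identical throughout. These settings are a starting point, so compare no hold with holds around −0.2 V on separate fresh electrodes at 10 mM, and choose the least drift in raw current.

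The other serious candidate is nickel loss that only happens with glucose. Glucose oxidation produces acid, which erodes your temporary alkaline layer, and gluconate can carry nickel into solution. That would leave nothing to see, and the buffer control wouldn't reveal it.

To tell them apart, record a blank scan with the prepulse on a fresh electrode, do six glucose runs with the new hold, and repeat the blank. If the response holds up, it was fouling. If it still falls and the nickel redox peaks have shrunk, suspect nickel loss. In that case, reverse the sweep just past the glucose peak and get the electrode out of the sample promptly after the hold.

Either way, dilute to around 1 mM or less if your signal allows, since 10 mM generates far more product than you need. Then try twenty consecutive readings, aiming for less than 10% loss. If you can't quite get there, run a standard after every three or four samples and interpolate the sensitivity, or replace the sweep with a 5–10 s step at the peak potential to reduce exposure.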